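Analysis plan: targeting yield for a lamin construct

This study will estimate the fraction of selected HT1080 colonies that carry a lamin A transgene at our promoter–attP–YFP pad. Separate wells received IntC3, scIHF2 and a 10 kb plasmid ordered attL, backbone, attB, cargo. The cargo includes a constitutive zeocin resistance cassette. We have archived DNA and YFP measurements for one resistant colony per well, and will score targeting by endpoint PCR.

Targeted colonies made with IntC3 and a donor bearing both sites tend to contain the full plasmid, recombined through attL. Counting only attB junctions could therefore put the yield at zero despite successful targeting.

Our expected allele will be the donor opened at attL, giving promoter, attP, backbone, unused attB, cargo, attL, YFP. Every sample will receive four PCRs: promoter to backbone (A), cargo end to YFP (B), promoter to cargo start (C), and backbone end to YFP (D). A with B indicates attL entry, C with D indicates whole-plasmid attB entry, and C with B indicates a backbone-free insert. YFP loss will not determine the score.

Confirmation will require subcloning, two sequenced junctions, internal PCR, and a copy-number Southern extending into flanking DNA. Yield will be confirmed colonies divided by screened colonies, reported by route.

Because the preference is thinly documented, we will estimate it here. Should all n independent targeted clones share a route, we will give 0.05^(1/n) as the one-sided 95% lower limit on its frequency.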